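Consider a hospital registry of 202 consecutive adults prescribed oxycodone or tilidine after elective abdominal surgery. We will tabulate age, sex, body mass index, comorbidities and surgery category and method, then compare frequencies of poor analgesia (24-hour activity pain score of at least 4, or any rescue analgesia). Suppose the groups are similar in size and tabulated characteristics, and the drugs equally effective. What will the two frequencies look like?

Equally effective drugs given to similar patients should produce similar frequencies of poor analgesia.

Because prescribing was not randomised, one might wonder whether patient mix could create a gap. For that to happen, something that affects pain would have to be unevenly distributed, for example if oxycodone went mainly to patients having open operations and tilidine to those having laparoscopy. Here, surgery category and method, age, sex, body mass index and comorbidities are similar between the groups, so they cannot account for much of a difference. Unrecorded factors are not guaranteed to balance, but nothing described suggests one that strongly drives both prescribing and pain.

Chance will still separate the figures somewhat. With about 100 patients per group and poor analgesia in, say, 30–50%, the standard error of the difference is roughly 7 percentage points. A result such as 38% against 43% would be unremarkable.

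The two frequencies should therefore be close, usually within about ten points of each other, with a confidence interval for their difference that most likely includes zero.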